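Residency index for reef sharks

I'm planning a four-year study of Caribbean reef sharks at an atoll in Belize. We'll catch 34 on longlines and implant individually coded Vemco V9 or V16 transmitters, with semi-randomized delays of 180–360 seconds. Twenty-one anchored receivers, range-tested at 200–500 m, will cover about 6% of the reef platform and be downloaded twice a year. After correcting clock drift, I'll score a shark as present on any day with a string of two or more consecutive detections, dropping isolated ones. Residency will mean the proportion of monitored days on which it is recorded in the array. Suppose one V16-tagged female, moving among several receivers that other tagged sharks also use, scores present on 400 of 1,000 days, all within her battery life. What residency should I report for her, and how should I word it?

Because other tagged sharks share her receivers, it is worth asking whether colliding signals could have produced her code. Collisions usually just lose a detection, and the few that decode wrongly tend to appear as isolated records. Each transmission lasts a few seconds and comes only every three to six minutes, with randomized timing, so repeating the same false code consecutively is very unlikely. Your two-detection rule removes the isolated ones, and false records could not plausibly account for a meaningful share of 400 days. Her movement among receivers also shows that the tag is in a swimming animal, and all the days fall within its battery life.

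The index is therefore 400/1,000. It describes presence in the array, which covers about 6% of the platform, so undetected days need not be days away from the atoll.

I would write: "This female had a residency index of 0.40, being detected within the array on 400 of 1,000 monitored days (at least two consecutive detections per day), a minimum estimate of her presence at the atoll."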